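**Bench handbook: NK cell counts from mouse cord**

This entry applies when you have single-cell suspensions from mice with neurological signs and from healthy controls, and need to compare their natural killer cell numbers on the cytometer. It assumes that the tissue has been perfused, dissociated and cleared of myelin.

1. Gate out myeloid cells first, using CD45, CX3CR1 and F4/80. Microglia and CD45-high macrophages can be NK1.1+ in symptomatic SOD1-G93A cord, so extra CD45+CD3−NK1.1+ events need not be lymphoid at all.
2. Do this even after Fc blocking, because raised microglial Klrb1c, encoding NK1.1, suggests actual expression.
3. Count the remaining CD3−NK1.1+NKp46+CD49b+ cells, because a true NK increase should show with independent markers.
4. Backgate all NK1.1+ events onto CD45 versus CX3CR1. Evidence is sparse and inconsistent across labs, so see whether your model is affected.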